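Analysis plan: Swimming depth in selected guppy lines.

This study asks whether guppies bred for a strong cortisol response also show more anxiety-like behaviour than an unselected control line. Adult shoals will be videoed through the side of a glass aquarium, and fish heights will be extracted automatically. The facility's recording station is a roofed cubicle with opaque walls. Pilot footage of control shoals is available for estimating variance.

Both lines will be recorded in the cubicle and uncovered mid-room, with tank, water depth and brightness matched. Shelter can conceal bottom-dwelling or reveal surface-dwelling without shifting controls, so control behaviour will not justify omitting either condition.

Using shoals as replicates, we will estimate D = selected − control for occupancy of each vertical third, then test D(exposed) − D(enclosed). A negative conclusion requires intervals excluding a meaningful difference under both conditions. Because this precaution rests on limited zebrafish evidence, we will also compare covered and uncovered home aquaria.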